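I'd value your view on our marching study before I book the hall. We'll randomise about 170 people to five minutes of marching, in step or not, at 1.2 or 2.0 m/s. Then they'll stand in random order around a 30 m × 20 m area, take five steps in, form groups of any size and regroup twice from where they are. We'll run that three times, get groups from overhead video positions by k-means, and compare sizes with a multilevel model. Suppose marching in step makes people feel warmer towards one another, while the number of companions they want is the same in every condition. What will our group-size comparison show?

Warmer feelings could well make people stand closer, and k-means sees only positions, so my first question is whether closeness could pass for larger groups. Mean group size is just the headcount divided by the number of clusters, so it would rise only if separate groups were counted as one.

With roughly 43 people per session in 600 square metres, groups of four or five would give nine or ten huddles, each a metre or two across and typically several metres apart. Drawing closer within a huddle adds nobody to it and makes it easier to distinguish. Even shrinking the whole arrangement leaves the assignments unchanged, provided you choose the number of clusters by the same scale-free rule, such as silhouette width. Neighbouring groups would have to drift until the gaps between them resembled those within them. That seems unlikely when people have ample room, are deliberately forming distinct groups and return to the perimeter every third round.

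I'd expect similar group sizes across conditions, apart from chance variation, with the in-step groups perhaps standing in tighter huddles.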